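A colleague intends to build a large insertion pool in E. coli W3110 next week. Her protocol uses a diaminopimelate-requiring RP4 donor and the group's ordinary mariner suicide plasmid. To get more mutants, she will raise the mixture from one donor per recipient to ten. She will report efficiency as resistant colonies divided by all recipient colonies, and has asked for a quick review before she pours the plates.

**Review:** The donor counterselection is fine, but the scale-up needs revising. Her plasmid provides no entry exclusion, so recipients have no block against repeated mating. With a tenfold excess, the donors' transfer machinery greatly reduces the number that form colonies, most likely by killing them. She could finish with a smaller pool, and her efficiency figure would not warn her, because lost cells vanish from its denominator.

The most valuable change is to add RP4's trbK gene to the transposon itself. She should express it from BBa_J23108, with a ribosome-binding site set to 50,000 arbitrary units in the De Novo DNA calculator. After 5 hours on LB agar at 30°C, she should select on plates lacking diaminopimelate and report mutants per mating. At her proposed ratio, protection gives on the order of thirty times more, despite a lower edited fraction.

The mutants will retain trbK, which could affect fitness or later RP4 matings. Since pool size is her priority, I recommend building the protected vector first and assessing the pool by distinct insertion sites.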